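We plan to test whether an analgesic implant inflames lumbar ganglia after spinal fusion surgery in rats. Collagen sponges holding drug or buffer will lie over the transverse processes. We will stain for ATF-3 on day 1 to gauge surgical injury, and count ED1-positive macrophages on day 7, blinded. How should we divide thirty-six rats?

Before dividing them, notice that your control is itself an implant. Whatever a comparator does on its own disappears when you subtract it. RNA biochemists meet this when they define background using transcripts that their protein supposedly ignores. It binds those weakly too, so real binding is divided away.

Your background is the sponge. However many rats you put in those two groups, you would understate the implant's effect and charge the difference to surgery.

Buffer-soaked collagen can draw macrophages into ganglia and nerves that it probably never touches. ATF-3 won't warn you, because surgery alone can raise it just as much with fewer macrophages. So make three groups of twelve: identical surgery with no implant, sponge with buffer, and sponge with drug. Take six from each on each day, treating that as a starting size until you know your variance. Count macrophages per area in both ganglion and nerve, and judge the whole implant against surgery alone.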